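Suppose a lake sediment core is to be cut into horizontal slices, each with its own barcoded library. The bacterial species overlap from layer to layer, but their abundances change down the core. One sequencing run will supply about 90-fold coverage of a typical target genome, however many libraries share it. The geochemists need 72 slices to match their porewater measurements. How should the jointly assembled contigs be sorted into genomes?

The usual route is to give slice coverages to CONCOCT, MaxBin or MetaBAT, but in simulations these lose accuracy as fixed reads are divided more thinly. At 1.25× per slice, expect that loss here.

Start instead from how reads arise. The expected count x_ij for contig i in slice j is proportional to contig length, its genome's abundance and library size. Conditioning on the contig's total cancels length, leaving multinomial counts with proportions a_kj shared throughout genome k. Each slice must therefore keep its own column. Genomes with proportional abundances share the same proportions and resist separation, and strains separate incompletely.

With unknown origins and bin weights π_k, the likelihood is L ∝ ∏_i Σ_k π_k ∏_j a_kj^x_ij. This is MetaGen's model.

Initialize K bins by hierarchical clustering, on cosine distance, of the top 10–30% of contigs by count. Bayes' rule gives memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Maximizing then gives π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij. Normalize each, alternate until stable, and assign contigs by largest membership. Select K by the smallest −2 log L + K(P+1) log N, with P slices and N contigs.

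This model improves with finer division, most likely because profiles become more distinctive, a view I would drop if slices of identical composition helped equally. The older tools may suffer from approximations that fail near zero, but an equal decline on adding deeply covered slices would make me blame the extra dimensions.

Since findings vary between laboratories, simulate realistically varying layers at 90× total over 5, 10, 20, 40 and 80 slices with several seeds. Compare the mixture's precision, recall and adjusted Rand index with an older binner's. That binner would call for trying 10–20 deeper slices first. This core needs 72, so plan on the mixture.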